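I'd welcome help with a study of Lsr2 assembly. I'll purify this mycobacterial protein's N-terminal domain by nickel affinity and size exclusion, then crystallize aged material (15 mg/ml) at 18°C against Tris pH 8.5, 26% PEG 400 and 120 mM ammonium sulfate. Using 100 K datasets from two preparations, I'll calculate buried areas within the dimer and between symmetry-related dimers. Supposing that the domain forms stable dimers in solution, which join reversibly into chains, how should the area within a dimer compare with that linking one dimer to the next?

Buried area measures how much solvent-accessible surface disappears when modelled subunits touch. It responds to any contact in the lattice, whether or not that contact persists in solution. A stable dimer of such a small domain will probably share a substantial hydrophobic core, whereas a reversible link needs only a modest patch, such as a short strand pairing.

Crystal packing could mimic that link. If the dimers had no tendency to form chains, they would still touch their symmetry mates, typically burying roughly a few hundred square ångströms per side, and might still line up in rows. Two preparations giving the same lattice would not distinguish these cases, although the same contact in different crystal forms, or concentration-dependent assembly in solution, would help. To reverse the ranking, however, a packing contact would have to exceed the whole dimer interface, which is unlikely. With chain formation taken as given, packing mainly complicates identifying which contact is the real link.

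Ageing could also allow proteolysis to trim a terminus, exposing or removing a linking surface. An intact mass would show which species crystallized, but losing a few terminal residues is unlikely to make that surface larger than the dimer core.

The area within a dimer should therefore be clearly larger than that linking one dimer to the next, probably by roughly twofold or more, in both preparations. The comparison should use one interface at a time and the same convention throughout, either total area or area per side.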